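One wide, glowing skin vessel can emerge from tracing software as a ladder of tiny branches. The program learned on photographs of eyes and chick membranes, and possibly misreads the unfamiliar width and texture. It returns the same inflated count on every rerun.

Storage calculations for dimethylaminoethyl acrylate polymers also mislead. The pH rule for simple hydrolysis promises much more protection from mild acid than these chains receive, probably because neighbouring amino groups alter local conditions. Each tool treats the habits of its original subjects as universal.

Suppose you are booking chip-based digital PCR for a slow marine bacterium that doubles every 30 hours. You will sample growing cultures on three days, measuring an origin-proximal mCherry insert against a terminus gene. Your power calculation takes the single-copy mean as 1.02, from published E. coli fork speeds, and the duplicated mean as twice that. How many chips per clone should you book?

The calculation contains a mean that was never measured in your kind of sample, and such values err toward their source. E. coli supplies your equivalent of the training images or the simple pH rule. If your organism replicates more slowly, partly copied chromosomes will lift the true single-copy ratio above 1.02. Extra chips, like software reruns, would only make you surer of a false excess.

Whether your species does this needs testing, but its slow growth is no assurance. With a 44-hour doubling time, a lone origin-proximal locus can reach 1.3–1.7 against the terminus, probably through replication.

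Book a pilot first. Choose a single-copy neighbour within 10 kb of the insert, outside the homology arms and absent from the vector. In replicate, stage-matched wild-type cultures, measure native site/neighbour and neighbour/terminus. Use the mean and scatter of the first ratio to decide chip numbers, and report insert/neighbour for your clones. If you retain the terminus assay, divide insert/terminus by neighbour/terminus from the same extract, since a fixed correction may not hold across harvests.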